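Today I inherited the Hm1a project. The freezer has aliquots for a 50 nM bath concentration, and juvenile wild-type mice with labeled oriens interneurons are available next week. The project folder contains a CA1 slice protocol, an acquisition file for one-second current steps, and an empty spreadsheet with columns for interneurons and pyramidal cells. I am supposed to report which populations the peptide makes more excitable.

I first need a readout that would notice the effect. The saved steps might give identical rates in a responsive neuron. A synaptic potential that fires the cell half the time is a better probe, because a small boost changes the outcome and the dendrites get to participate.

I will cut parasagittally at an angle to preserve connections, and keep blockers out of the bath. In whole-cell current clamp, I want about −60 mV with at most 50 pA applied. Schaffer collateral shocks will reach pyramidal cells directly and oriens cells through them. For interneuron input without that relay, I can use the alveus.

Each cell gets its own baseline intensity, giving four to six spikes from ten stimuli at 1 Hz. Then comes the essential part: I leave the dial alone, wash in Hm1a, and repeat. The probability difference goes in the spreadsheet.

I expect increases in both columns. It is tempting to treat pyramidal cells as controls because NaV1.1 is enriched in interneurons, but their single-shock firing should rise even against intact inhibition. Slower inactivation can matter for a lone spike.

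Next I will restore 50% firing and divide that intensity by baseline, looking for a ratio below one. Those matched trials also give me threshold, defined at 10 mV/ms, which should fall roughly 3 mV in alveus-driven interneurons. I will cross-check with 10 ms somatic pulses at rheobase before and after drug.

What could mislead me? Drift calls for time-matched vehicle, and altered input calls for fiber volley and field EPSP slope measurements. Sampling error on the change is sqrt[(p1(1−p1) + p2(1−p2))/n], using the before and after probabilities and n independent trials each. Ten trials give about 0.22, so I will report populations without labeling individual cells. I also cannot infer NaV1.1 levels, since other subtypes may contribute.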